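Indole protection assays are meant to identify the genes that bacteria need for indole to shield them from an antibiotic. Mutations can shift the protective dose, however, possibly by altering a balance between defence and stress. A mutant tested only at its parent's dose may seem unprotected, and a dispensable gene is declared essential.

Screens of fungal glutathione transferases can also miss real ability. Glutathione, the enzymes' normal partner, accelerates some but stops others detectably cleaving a test ester, probably by competing for space. Both assays can mistake an unsuitable setting for an incapable candidate.

Worked case

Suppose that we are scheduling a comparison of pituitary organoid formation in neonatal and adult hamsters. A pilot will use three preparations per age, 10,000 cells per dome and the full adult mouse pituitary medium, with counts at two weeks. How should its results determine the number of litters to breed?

The calculation would rest on different populations tested in one borrowed formulation, which understates whichever it fits less well. The neonatal cells resemble the mutant given its parent's dose, and the supplements, like glutathione, may not help everyone. A shrunken age difference would lead us to breed far too many litters.

In mice, the factor-rich adult formulation does hold back neonatal organoids, whereas a reduced one greatly increases them without detectably changing adult yield. Whether hamsters agree must be checked. Divide every pilot preparation between full medium and base containing only RSPO1, EGF, p38 inhibitor and cholera toxin. If neonatal counts rise and adult counts are preserved, calculate litter numbers from the difference and variance in reduced medium. Failing that, identify the necessary factors by single omissions, and test them together at both ages before scheduling breeding.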